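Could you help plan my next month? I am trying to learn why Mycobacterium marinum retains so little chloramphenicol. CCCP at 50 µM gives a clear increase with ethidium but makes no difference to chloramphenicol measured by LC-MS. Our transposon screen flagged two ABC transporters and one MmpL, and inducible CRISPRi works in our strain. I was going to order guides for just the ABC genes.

Order MmpL guides too. A CCCP dose that works for ethidium can miss proton-driven export of another compound. The evidence is narrow and the cause unresolved, so match cell density and timing between assays, and record any remaining null as "no detectable CCCP effect."

1. Deplete each candidate for 18–24 hours and confirm sensitization. Include a non-targeting guide and related transporters that were not hits.
2. Fix half of each culture for one hour in 4% paraformaldehyde, or 2% for ethidium controls. CCCP should raise ethidium only in live cells, while a known wall defect should raise it in both.
3. Give 20 µM chloramphenicol for four hours, wash twice cold, and calculate A = pellet signal / (initial medium signal × optical density), using signals normalized to an internal standard.
4. Compare A(depleted) / A(undepleted) within each half across biological replicates. An increase confined to live cells suggests efflux, while increases in both suggest leakiness. Cross-check permeability with calcein AM.
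5. Restore guide-resistant active or inactive protein at similar levels, with its operon partner. Reversal by only the active version supports efflux without proving direct transport.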